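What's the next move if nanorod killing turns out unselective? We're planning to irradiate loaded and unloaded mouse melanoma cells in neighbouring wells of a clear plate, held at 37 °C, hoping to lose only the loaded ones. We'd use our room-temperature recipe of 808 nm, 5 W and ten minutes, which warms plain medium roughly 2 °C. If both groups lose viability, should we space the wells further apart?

Look at what else differs from the original recipe: the same energy is going into a sample that is already warmer. A limit found in the cold includes a cushion that disappears as the baseline rises. Small bulk warming doesn't prove that enough remains, because the irradiated spot may be hotter than its surroundings.

Your unloaded cells will begin about 15 °C closer to the damaging range of 41–45 °C. Their own exposure could injure them, and you'd blame heat from next door and waste plates rearranging wells.

At 37 °C, cells without particles may withstand just a fifth to a third of their room-temperature power. A hotter cell layer probably contributes, though that is unproven, and the exact limit depends on the apparatus. Count on 5 W causing losses, even if the thermal dose for 39 °C comes out trivial.

Try a plate containing only unloaded cells at 0, 0.5, 1, 1.5, 2 and 2.5 W, with your final heater, volume and timing. Do start that low, since a series beginning at a third of the old power may contain nothing safe. Check metabolic signal and cell counts at 24 hours against the equally warmed zero-power wells, then repeat your loaded versus unloaded comparison below the first decline.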